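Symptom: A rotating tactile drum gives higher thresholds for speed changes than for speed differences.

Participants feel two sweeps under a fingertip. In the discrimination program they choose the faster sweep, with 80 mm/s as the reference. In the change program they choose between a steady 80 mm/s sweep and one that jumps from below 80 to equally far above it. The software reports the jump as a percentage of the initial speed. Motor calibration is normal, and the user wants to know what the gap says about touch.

When a jump is centred on the reference speed, the two sweeps differ at either end by only half that jump. A participant can answer from this difference without ever feeling the transition. A sweep going from 64 to 96 mm/s ends 20% above the reference, yet the software calls it 50%, because it counts both halves and divides by 64.

Remedy: Export the trials and refit accuracy against (final speed − 80)/80. Fit the discrimination trials against (test speed − 80)/80, and use the same percentage correct for both thresholds. Keep the whole-jump figure as a clearly marked supplement.

Interpretation: Divide each participant's rescored change threshold by their discrimination threshold, and put a confidence interval on the ratio. With equal, independent Gaussian noise on each felt speed, judging final speeds gives 1, while comparing the change in each sweep gives 0.71. Whole jumps of roughly 1.4 to 2 times the discrimination threshold are therefore expected with no loss of sensitivity.

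If the gap persists: A rescored ratio reliably above 1 suggests a cost beyond scoring. Check also whether sweep length or duration is helping people in the discrimination program.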